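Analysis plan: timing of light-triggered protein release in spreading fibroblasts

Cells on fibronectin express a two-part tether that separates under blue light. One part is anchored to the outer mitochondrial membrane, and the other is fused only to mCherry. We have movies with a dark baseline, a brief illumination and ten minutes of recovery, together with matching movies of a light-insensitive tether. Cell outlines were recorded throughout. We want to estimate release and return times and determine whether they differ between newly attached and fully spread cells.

A tether's behavior under force cannot be inferred from its behavior at rest. This matters when the tether replaces part of a load-bearing protein such as talin, where a weak dimer may rupture in darkness and a photocleavable insert may not release promptly. Such work calls for a pair of known strength, such as AsLOV2-Zdk2, preferably with the slowly rebinding V416L variant.

Here the cargo is mCherry alone, which has no attachment to the cytoskeleton. The tether carries no appreciable load, so we will retain it and use ordinary kinetic analysis.

For each cell, we will subtract background, calculate the ratio of mitochondrial to cytoplasmic fluorescence and normalize it to the dark baseline. Release and return will be fitted separately to R(t) = plateau + amplitude × exp(−t/τ), and half-times will be reported as τ × ln 2. We will inspect residuals for poor fits and use the light-insensitive movies to check for bleaching and motion artifacts. Differences between spreading stages will be reported with confidence intervals, treating independent cultures as replicates.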